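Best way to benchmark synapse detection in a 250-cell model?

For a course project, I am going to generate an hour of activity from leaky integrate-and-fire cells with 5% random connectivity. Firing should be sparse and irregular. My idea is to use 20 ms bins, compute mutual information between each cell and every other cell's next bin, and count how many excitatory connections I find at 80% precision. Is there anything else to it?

Yes, and one extra calculation could raise your count seven- to ninefold. Mutual information doesn't distinguish "j fires more after i" from "j fires less after i". Lots of your best scorers will be the second kind, and most of those won't be connected. To reach 80% precision, you would need a cutoff so high that it excluded many real synapses.

Mark each bin 1 if it contains a spike and 0 otherwise. For i now and j next, tally both firing (n11), neither firing (n00), only i (n10) and only j (n01). Give the score the sign of n11·n00 − n10·n01. Only positive pairs go forward.

Before deleting anything, though, make sure the lag suits your model, because excitatory connections can come out negative when it doesn't. Changing bin width also changes a one-bin lag, so don't borrow another model's best width on trust. If you use a spread of delays, look for positive peaks at plausible delays in 1 ms cross-correlograms. Scanning lags and signing at each peak is the first thing to try, with your true connection matrix as the check.

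Then deal with background, which at this stage adds almost as many connections again. Find the exponent that leaves the positive scores least skewed and apply it. For each pair, multiply i's average score to other targets by j's average score from other sources. Regress the transformed scores on that product and save the residuals.

Finally, let v be the standard deviation of i's outgoing residuals times that of j's incoming residuals, and divide by sqrt(max(v, median v)). You'll gain little from this with mutual information, but it matters greatly if you also benchmark lagged coincidence counts.

Don't label the rejected pairs inhibitory, and don't expect to find inhibitory or unused synapses. Sort the rescaled residuals and take your count from that list.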